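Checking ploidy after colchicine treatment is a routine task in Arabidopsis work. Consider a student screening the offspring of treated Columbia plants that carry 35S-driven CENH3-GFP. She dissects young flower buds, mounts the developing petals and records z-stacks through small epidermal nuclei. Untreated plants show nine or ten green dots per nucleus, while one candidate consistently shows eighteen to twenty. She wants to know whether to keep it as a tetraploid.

Before interpreting dots from young buds, identify the cells that were imaged. Meiocytes, tetrads and young microspores contain a green autofluorescent dot that can pass for a centromere. For this reason, male spores are counted at the late uninucleate stage, after that dot has faded and a WOX2-driven reporter has become visible.

These nuclei, however, belong to petal epidermis. They are somatic, so the spore dot and the staging rule do not apply, and the 35S promoter is suitable.

The ordinary procedure is sufficient. Count through each whole nucleus, leave out dividing cells, and compare the candidate's distribution with that of the untreated plants. A diploid somatic nucleus has ten chromosomes and a tetraploid has twenty. Neighboring centromeres sometimes merge into one spot, so totals slightly below these values are expected. Eighteen to twenty dots therefore support tetraploidy, and the student should keep the plant.

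Dot counting has not performed equally well in all laboratories. Anyone adopting it should check it against plants of known ploidy, as the untreated diploids allow here.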